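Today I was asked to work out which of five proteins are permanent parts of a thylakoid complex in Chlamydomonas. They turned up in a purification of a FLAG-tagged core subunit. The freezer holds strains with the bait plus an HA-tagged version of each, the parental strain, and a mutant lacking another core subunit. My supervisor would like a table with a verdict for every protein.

Ordinarily I would precipitate each protein and cross off those that fail to return the bait. That could cost me real subunits, which need not work as baits themselves. I will run both directions with negative controls, but one specific success is enough.

The first column of my table will instead record whether candidate and bait reproducibly share a band on native gels of gently dissolved thylakoids. The parental strain goes alongside, so that I do not mistake a bulky anti-HA cross-reaction for my complex. A shared band and a pull-down mean "subunit", and the band alone means "provisional".

An empty lane means I lower the detergent stepwise and probe for both tags again. Extraction can pull one protein off an otherwise intact particle, so I will not yet write "associated", delete the row or switch termini. For doubtful cases, I can introduce the tagged candidate into the mutant and compare native and denaturing blots.

Findings elsewhere conflict, so I will verify the approach with an accepted subunit in this alga.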